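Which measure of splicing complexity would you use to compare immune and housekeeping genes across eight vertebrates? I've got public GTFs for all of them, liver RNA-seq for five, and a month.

I'd use the effective number of isoforms per gene, the exponential of the Shannon entropy of isoform proportions, in the five species with RNA-seq. Raw GTF counts largely reflect annotation effort.

Subsample to equal depth, say 30 million read pairs, extend each annotation with StringTie, and quantify with Salmon. Keep one-to-one orthologues above about 5 TPM, then compare immune and housekeeping genes within each species, adjusting for expression and exon count. Check early how many immune genes survive, since liver favours complement and acute-phase genes.

If assemblies look fragmented, use junction usage entropy from LeafCutter clusters, which needs no transcript models. For all eight species, add within-species percentile ranks of annotated isoform counts as supporting evidence. Tabulate each GTF's counts first, since an abrupt stop at, say, ten may be a technical cap meaning "ten or more". If you see one, compare the groups with and without those genes.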